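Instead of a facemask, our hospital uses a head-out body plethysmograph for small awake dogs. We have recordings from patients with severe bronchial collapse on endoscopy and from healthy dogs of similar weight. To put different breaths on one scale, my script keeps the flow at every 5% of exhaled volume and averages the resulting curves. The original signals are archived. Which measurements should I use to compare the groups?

Your script samples at equal steps of volume, and that can erase the difference you want. Severely affected dogs may exhale a rapid burst and then a long, weak stream. Because the stream contains little air, most of expiration lands in your last few points, and the curve need not look scooped.

Return to the archived signals and keep their time axis. Correct baseline drift, take five to ten stable breaths, and count expiratory duration (Te) through to the next sustained inspiration.

From the flow-time plot, obtain the share of Te remaining once flow has declined past 25% of its expiratory peak. From the plot of unexhaled volume against time, obtain 100 × (area under the curve) / (tidal volume × Te). Compare per-dog medians, expecting a larger share and a smaller area with collapse.

Check the neck seal and confirm that volume keeps falling during the tail, since leaks and pauses can mimic it. The evidence is thin and comes from facemasks, so test any cutoff for your chamber on new patients with blinded bronchoscopy.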